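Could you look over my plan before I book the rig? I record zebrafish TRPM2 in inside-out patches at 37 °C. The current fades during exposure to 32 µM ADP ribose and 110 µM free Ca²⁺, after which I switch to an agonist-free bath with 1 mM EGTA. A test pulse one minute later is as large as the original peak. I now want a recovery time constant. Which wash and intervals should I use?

Keep your EGTA wash. It falls short when inactivated channels hold Ca²⁺ even at the roughly 1 nM it leaves, as human TRPM2 appears to do. Those channels seem permanently lost and need the stronger chelator CDTA to recover even partly. Yours are zebrafish channels and regain their whole peak, so that problem is absent.

Inactivate, wash without ADP ribose for intervals from 1 to 60 s, and probe with a 1 s agonist pulse. Fit normalized peaks against wash time with an exponential, expecting a time constant of several seconds.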